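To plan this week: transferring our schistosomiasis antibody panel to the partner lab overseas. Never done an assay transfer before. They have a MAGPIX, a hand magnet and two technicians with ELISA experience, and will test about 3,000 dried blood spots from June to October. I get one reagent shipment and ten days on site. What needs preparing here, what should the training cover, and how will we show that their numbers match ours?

This week I'll draft the SOP, start import permits and agree acceptance criteria. I'll ship one bead batch and detection lot with 25% spare, plus standards, controls, drive fluid, calibration and verification kits and a temperature logger. First I need to confirm they have a shaker, punch and −80 °C freezer, and try their magnet model here.

Coupled beads can drift over weeks refrigerated, so I'll check each antigen tolerates one freeze-thaw, freeze single-use aliquots straight after coupling and send those on dry ice. Failing that, I'll need to verify refrigerated stability.

On site, I'll spend two days on instrument care and demonstration, four on supervised elution, washing and QC, and four on independent runs. Hand washing gets most practice, aiming for 50 beads per region.

Both labs will test 60 to 80 blinded spots spanning the range and cutoffs. I'll aim for CVs under 15%, Bland-Altman bias within 20% in standard-curve units and 95% classification agreement. Shared eluates will separate elution from assay differences, and I'll review control charts weekly through October.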